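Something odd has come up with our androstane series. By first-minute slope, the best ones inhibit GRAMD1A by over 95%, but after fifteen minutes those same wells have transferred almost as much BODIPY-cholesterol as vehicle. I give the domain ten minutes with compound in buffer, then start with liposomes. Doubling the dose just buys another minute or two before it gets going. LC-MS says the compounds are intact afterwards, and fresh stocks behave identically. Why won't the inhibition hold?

Most likely the liposomes are pulling the compound away from the protein. During preincubation, GRAMD1A is the only hydrophobic home available, so it loads almost completely. Once vesicles arrive, the androstane can move into the membrane, possibly carried there as cargo, freeing the pocket for BODIPY-cholesterol. Your first minute therefore reflects preloaded protein, and the later rate reflects a much weaker sustained inhibition. That fits intact compound and the longer lag from doubling the dose.

The other likely contributor is the plateau. Vehicle wells stop changing once the probe equilibrates, so even a steadily inhibited reaction eventually catches up. That alone wouldn't make a trace accelerate, though, so if yours really lag and then speed up, inhibition is being lost.

The quickest test is order of addition. At identical final concentrations, compare your usual protocol with incubating compound and liposomes for two minutes and starting with protein. If I'm right, transfer will begin almost immediately and be only partly inhibited, even with a large excess of compound. If a lag persists, lengthen that incubation until the traces stop changing. Also preincubate protein, compound and acceptors for twenty minutes, then start with donors, which allows for slow binding with membrane present. Include compound without protein to check for effects on fluorescence or spontaneous transfer.

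Then repeat at half and twice the total lipid, keeping the donor to acceptor ratio fixed and giving each its own vehicle control. Weaker inhibition with more liposomes supports partitioning or sterol competition. If lipid makes little difference, check for loss to plastic by trying a nonbinding plate and quantifying the compound left in solution, since intact doesn't necessarily mean fully recovered.

For ranking the series, I'd add protein last at a fixed lipid concentration and compare background-subtracted initial rates with vehicle, rather than use the fifteen-minute endpoint. For traces that lag, avoid single-exponential fits and report the steepest slope and the lag separately. The lag alone doesn't demonstrate a long residence time. If everything looks weak at equilibrium, the chemists should aim for affinity with lower lipophilicity. A membrane-free competition binding assay will help them track it, since even good binders can inhibit transfer incompletely.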